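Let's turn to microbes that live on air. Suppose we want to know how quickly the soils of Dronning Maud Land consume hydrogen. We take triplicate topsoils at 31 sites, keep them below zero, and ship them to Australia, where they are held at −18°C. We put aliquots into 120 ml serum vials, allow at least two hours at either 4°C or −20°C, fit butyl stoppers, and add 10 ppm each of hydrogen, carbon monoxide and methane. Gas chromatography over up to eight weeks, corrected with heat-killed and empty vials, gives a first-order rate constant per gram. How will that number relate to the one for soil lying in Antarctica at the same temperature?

Let's put the vial beside the ground and see what we have changed. First, we supply 10 ppm hydrogen, whereas air holds about 0.5 ppm. A first-order constant transfers between those concentrations only if the enzymes are well short of saturation. Our 10 ppm gives roughly 10 nM dissolved hydrogen, against typical high-affinity half-saturation values of tens to hundreds of nanomolar. We might therefore underestimate the constant by a few percent to a few tens of percent, with the error shrinking as hydrogen falls.

Could eight weeks of extra gas grow a more active community? Each vial receives only about 50 nanomoles of each gas. That is a small, single meal, and growth at these temperatures is slow. To double the rate, we would need something like a doubling of the active population or its enzyme content. That is unlikely in most vials, and it would show as a steepening slope when we plot log concentration against time.

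Then we have handling. Subzero storage resembles what these organisms endure every winter, and warming to 4°C resembles a summer thaw. Cells active at −20°C could exhaust the hydrogen in airtight storage containers, but their maintenance needs in the cold are tiny, so wholesale loss of activity is unlikely. Aliquoting also improves gas access, although porous topsoil with slow uptake is already well supplied by diffusion. That difference would matter mainly for deep, waterlogged or ice-cemented ground.

So we should expect our constant to be a reasonable estimate for the same topsoil in Antarctica at matching temperature and moisture, as a rough judgement within a factor of two or so. To get field uptake per gram, we account for headspace volume and evaluate the rate at atmospheric hydrogen, giving about one twentieth of the vial's initial rate.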